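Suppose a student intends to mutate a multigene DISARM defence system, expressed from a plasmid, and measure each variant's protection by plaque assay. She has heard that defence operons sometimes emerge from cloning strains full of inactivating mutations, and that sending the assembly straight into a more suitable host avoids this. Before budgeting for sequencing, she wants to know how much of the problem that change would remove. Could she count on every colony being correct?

It might remove most of the problem, but no fraction can be promised for her system. The effect is known from BrxL mutants of the Acinetobacter sp. 394 type I BREX operon on pACYC. There, essentially all clones from DH10B can be inactive, whereas direct transformation of ER2683 gives intact ones. This is practical experience and not a matched comparison. An active system may harm certain hosts and so favour defective copies, but fragment or assembly quality could also account for the difference, and a new host would not repair faulty DNA.

For DISARM, she should first identify a strain in which the wild-type plasmid stays correct in sequence and still protects. She then makes and confirms each mutation on a single-gene plasmid. She amplifies that gene, copies the rest of the operon plasmid as two overlapping pieces, gel-purifies the three products and joins them by Gibson assembly. The reaction goes directly into the strain she identified, with 25 µg/mL chloramphenicol if the vector is pACYC with that marker.

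To learn how much the host matters, she can share one reaction between this strain and her cloning strain, share verified wild-type plasmid likewise, and sequence several complete plasmids from all four transformations. Defects restricted to the cloning strain suggest that bypassing it will help greatly. Defects restricted to the assembly, in both hosts, direct attention to the fragments or the mutation.

Intact variants are then assayed with wild type, empty vector and a deletion of the gene, using three or more biological replicates. Protection equals the titre on empty-vector cells divided by the titre on the variant. An overlooked lesion anywhere in the operon could drive this ratio towards one, and a read across the edit alone would give no warning.

She should therefore budget for whole-plasmid sequencing of several colonies per variant, and store the correct ones in the strain that maintains them.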